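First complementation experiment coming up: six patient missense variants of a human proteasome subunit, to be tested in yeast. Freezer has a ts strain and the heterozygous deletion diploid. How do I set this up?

I'd use the diploid for a plasmid shuffle, which tests each variant without residual yeast protein. First establish that the wild-type human gene rescues, since not every subunit does.

1. Clone the human cDNA into a CEN LEU2 vector under the yeast gene's promoter (about 500 bp), with GPD as a stronger alternative. Leave it untagged, as tags can disrupt assembly.

2. Transform the diploid with the yeast gene on a CEN URA3 plasmid, sporulate for five to seven days, and dissect about 20 tetrads. Keep Ura+ haploids carrying the deletion marker. They should die on 5-FOA if the gene is essential.

3. Introduce empty vector, the yeast gene, wild-type human and the six sequenced variants, ideally with a benign population variant.

4. Grow three transformants each without leucine but with uracil, then spot tenfold dilutions from OD600 1 onto 5-FOA (1 g/l) and control plates. Score after three to five days at 30°C.

5. Retest survivors at 37°C and on canavanine (1 to 3 µg/ml, without arginine, in a CAN1 strain) to expose mild defects, and blot for protein levels.

While the diploid sporulates, try the human plasmid in the ts strain for a quick preview. Leftover ts protein can outcompete a weakly binding subunit for its partners, or mask a defect in mixed assemblies. This varies between proteins, so check both good and poor rescue against the shuffle. If the wild-type human gene rescues in neither, make the equivalent substitutions in the yeast gene wherever residues are conserved. Normal growth alone won't prove a variant benign.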